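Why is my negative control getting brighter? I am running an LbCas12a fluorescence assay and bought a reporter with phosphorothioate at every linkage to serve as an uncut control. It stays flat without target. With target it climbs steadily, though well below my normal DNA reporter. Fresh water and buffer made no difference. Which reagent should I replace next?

Replace the control reporter. Activated LbCas12a can cut fully phosphorothioate or 2′-O-methyl strands, so your target-dependent rise probably reflects real activity. Order locked nucleic acid (LNA) at every nucleotide, because leaving DNA positions only slows or redirects cutting. Experience differs across labs, so test it beside plain DNA, with and without target, for longer than your assay. It should remain at its own no-target baseline while DNA brightens strongly. Confirm on a denaturing gel that it stays full length, with no shorter bands.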